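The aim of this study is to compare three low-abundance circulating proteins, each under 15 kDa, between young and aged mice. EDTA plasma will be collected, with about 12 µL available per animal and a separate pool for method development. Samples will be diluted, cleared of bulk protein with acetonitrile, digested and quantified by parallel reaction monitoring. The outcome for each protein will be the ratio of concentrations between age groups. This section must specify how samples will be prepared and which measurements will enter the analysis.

Water will be the provisional diluent, and recovery will be established before any study sample is used. In human serum at twentyfold dilution, water with 60–65% acetonitrile removes most abundant protein while small, scarce markers collectively stay mostly in solution. With PBS or 50 mM phosphate at pH 7.5, the markers precipitate at lower percentages and that useful range vanishes. Whether mouse plasma behaves alike needs checking, so a routine buffer will not be accepted merely because it gives a clean extract.

1. Pooled plasma will be spiked with the three intact proteins. Labelled peptides added at digestion cannot reveal protein lost earlier.
2. Replicate 10 µL portions will receive 70 µL of water, PBS or 140 mM NaCl.
3. Each will receive 120 µL acetonitrile, giving 60% solvent and the twentyfold dilution intended for the study.
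4. Mixtures will stand for 1 hour at 20 °C before centrifugation at 12,000 × g for 10 minutes.
5. Supernatants and pellets will be dried separately and redissolved in the same buffer. Albumin and every target will be measured in both, with unspiked pool processed in parallel.
6. Recovery will be calculated as the amount in the spiked supernatant minus that in the unspiked supernatant, divided by the amount added. Albumin removal will be the share of total albumin found in the pellet.

Each target will be assessed individually. Loss in NaCl but not water will be read as pointing to salt, and loss confined to PBS as pointing to its pH or components. Loss in every diluent will trigger a screen from 45% to 70% acetonitrile in water.

PBS will be eligible only if it is at least as good as water for both recovery and albumin removal. One preparation will then be fixed for both age groups, and ratios will be reported for the targets that it recovers consistently.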